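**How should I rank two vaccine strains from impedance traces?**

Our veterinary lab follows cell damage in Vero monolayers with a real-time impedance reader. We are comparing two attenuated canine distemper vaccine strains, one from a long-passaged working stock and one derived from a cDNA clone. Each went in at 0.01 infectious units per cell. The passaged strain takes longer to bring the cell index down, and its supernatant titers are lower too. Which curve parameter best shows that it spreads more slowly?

**Best answer:** First repeat the plate with both viruses at 0.001, 0.01 and 0.1 infectious units per cell, in triplicate, choosing 0.001 in advance for the ranking. Defective particles accumulated during passage can hold infection back even at 0.01, and no parameter from that one trace separates this from slow spread.

Compare titers before they level off. A consistent lag across doses supports your reading. One that disappears at 0.001 probably comes from the working stock, so try a separately prepared lot. The dose where interference starts is poorly established, which is why you need the whole series.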